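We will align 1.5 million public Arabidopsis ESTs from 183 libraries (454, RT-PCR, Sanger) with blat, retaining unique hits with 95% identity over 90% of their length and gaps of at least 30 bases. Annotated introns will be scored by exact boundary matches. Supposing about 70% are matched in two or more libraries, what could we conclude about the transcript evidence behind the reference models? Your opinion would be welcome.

ESTs do not sample transcripts evenly. Sanger reads usually start from one end of a cDNA clone, often the five prime end, so an intron in the middle of a long transcript has fewer chances of being crossed than one near an end. Support therefore depends partly on position, as well as on how often the intron is used.

For that to undermine this result, it would have to create false matches, or the study would have to treat unmatched introns as errors or rank intron use by read count. Neither applies. Uneven coverage makes real introns go unseen, but it does not produce a gap with both annotated boundaries in a uniquely placed, high-identity alignment, still less in two separate libraries. The bias therefore pushes the supported fraction down. It is also softened here, because 454 reads and RT-PCR products reach internal regions, and a typical Arabidopsis mRNA is only roughly 1.5 kb long, so a Sanger read of several hundred bases covers a good part of it.

The alignment criteria suit the question. The 30-base minimum excludes small sequencing indels while admitting nearly all Arabidopsis introns, which are commonly around 80 to 100 bases long. Requiring unique hits limits borrowed support from paralogues, and requiring two libraries guards against one-off artefacts.

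You could conclude that about 70% of annotated introns have reproducible transcript evidence for their exact splice boundaries, which is substantial support for the reference models at the level of individual junctions. That figure is a conservative estimate of the fraction that are real. The remaining 30% were seen in one library or none, as expected for many introns in weakly expressed, condition-specific or poorly covered transcripts, and should be reported as not confirmed at this threshold. The analysis is sound as planned.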